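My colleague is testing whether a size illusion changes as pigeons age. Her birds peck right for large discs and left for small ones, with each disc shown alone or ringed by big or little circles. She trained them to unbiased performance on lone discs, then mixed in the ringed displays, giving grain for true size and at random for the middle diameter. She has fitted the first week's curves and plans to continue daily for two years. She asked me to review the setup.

A shared decision bias moves every curve together, whereas the illusion moves only the ringed ones. Lone discs therefore let her separate the two.

She should use this when awarding grain. Despite the random payouts, her schedule favors learned compensation, which could masquerade as aging.

Starting from first-week priors, update Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c) after every response. The terms are diameter relative to the middle (x), lapses (λ), cumulative normal (Φ), noise (S_c), shared bias (D) and illusion (P_c, zero for lone discs). Reinforce "large" above P_c's current estimate and "small" below, omitting D.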